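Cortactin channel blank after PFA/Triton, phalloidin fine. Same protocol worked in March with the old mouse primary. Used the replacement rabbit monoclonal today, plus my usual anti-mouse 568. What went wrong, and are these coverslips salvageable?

Your anti-mouse secondary doesn't recognize the new rabbit primary. The coverslips are very likely salvageable, since the cortactin antibody should still be bound and just needs an anti-rabbit secondary.

1. If they are mounted, remove any sealant and soak in PBS until they float free. Hardened mountant can take an hour or more at 37°C. Don't pry, or you'll shear the cells.
2. Wash three times for five minutes in PBS, then reblock for 30 minutes.
3. Add anti-rabbit 568 at about 1:500 for an hour at room temperature in the dark. There is no need to strip the anti-mouse.
4. Include fresh phalloidin in that incubation, since some will have washed out.
5. Wash three times and remount.

Try one coverslip first, keeping the rest dark at 4°C, in PBS if unmounted. You should see cortactin at lamellipodial edges and in cytoplasmic puncta that overlap with actin.

If it is still blank, reapply the primary overnight at 4°C at the datasheet dilution, then repeat the secondary. Should that fail too, check that the clone is validated for immunofluorescence in your species and with PFA fixation, and titrate it on fresh coverslips, since the March dilution may not carry over.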